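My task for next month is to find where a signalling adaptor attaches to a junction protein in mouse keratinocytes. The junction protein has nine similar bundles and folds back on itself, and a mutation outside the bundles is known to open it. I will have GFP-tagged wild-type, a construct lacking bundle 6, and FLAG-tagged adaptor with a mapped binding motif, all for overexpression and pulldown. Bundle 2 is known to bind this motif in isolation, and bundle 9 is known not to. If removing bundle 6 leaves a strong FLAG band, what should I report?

I could not report that bundle 6 is dispensable as a binding site on that evidence alone. In COS-7 overexpression pulldowns, removing talin1's R8 domain increases Caskin2 recovery, even though R8 binds Caskin2 directly. I don't know that my protein shares this behaviour, but if it does, I would be dismissing a true contact.

First, I will disable the adaptor's motif. I will then run GFP alone, wild-type and deletion against both adaptor forms, confirm similar FLAG inputs, and divide recovered FLAG by captured GFP bait.

If the deletion loses binding, bundle 6 contributes. If an apparent gain disappears on normalising, I will attribute it to bait amount and use the normalised value. If the deletion captures the motif mutant, I will suspect stickiness or a second interface and go straight to the isolated bundle. If it keeps or gains motif-dependent binding, bundle 6 stays on my list while I search for additional sites.

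For that search, I will model the motif against each bundle separately in AlphaFold Multimer, looking for low predicted aligned error between chains across the five top models. I will trust the screen only if it distinguishes bundle 2 from bundle 9. Next come pulldowns with fragments covering bundle 6, the candidates and a predicted non-binder. A positive fragment will only implicate a region, since something in the lysate could bridge it.

Extra sites alone would not explain a gain. Exposure of those sites by opening is one guess, and the first thing to try is the opening mutation with and without the deletion. That idea predicts that the mutation raises binding and the deletion then adds little.

My verdict does not have to wait for that explanation. I will purify unmutated bundle 6, test it with both purified adaptor forms, and report a direct site if its binding requires the motif.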